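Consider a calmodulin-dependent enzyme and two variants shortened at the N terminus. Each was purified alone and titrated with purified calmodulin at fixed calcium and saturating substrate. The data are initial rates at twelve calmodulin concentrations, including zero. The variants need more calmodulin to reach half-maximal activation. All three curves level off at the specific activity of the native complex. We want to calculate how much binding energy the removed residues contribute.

Each rate sums contributions from free and bound enzyme. With total enzyme E, complex C and competent fraction f,

v = f[k₀(E − C) + k₁C],

where k₀ and k₁ are the respective turnover numbers. At saturation, v/E = fk₁.

A low plateau would therefore be ambiguous. The deletion could reduce k₁, or it could reduce f because the variant needs its partner's protection against aggregation during synthesis. Distinguishing these would call for co-expressing that variant with the partner. Here every plateau matches the native value, so there is no missing activity to rescue, and the mixing data can be fitted directly.

For one-to-one binding with total calmodulin P, mass action gives K = (E − C)(P − C)/C. Solving for C yields

C = [(E + P + K) − √((E + P + K)² − 4EP)]/2.

Fit v = v₀ + (Vplateau − v₀)C/E to each curve, where v₀ is the rate without calmodulin. Keep E near or below K so that the fit constrains K. The binding energy lost under these assay conditions is then ΔΔG = RT ln(Kvariant/Kfull).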